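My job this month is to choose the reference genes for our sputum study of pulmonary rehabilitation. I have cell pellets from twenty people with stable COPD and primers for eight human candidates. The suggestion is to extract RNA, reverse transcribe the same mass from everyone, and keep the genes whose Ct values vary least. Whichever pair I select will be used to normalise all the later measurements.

Most people would shred the pellets, run the usual kit and rank the genes. That ranking assumes equal RNA input, though, and sputum extracts can contain substantial bacterial DNA. The bacteria probably survive lysis and so evade DNA removal. Absorbance would overstate my RNA by a different amount for each donor, making steady genes look variable. Repeated DNase treatment would add degradation to the problem.

I need to open the bacteria first. I will put about a million cells in 350–600 µL of RLT Plus and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. After 1 minute at 12,000 × g, the supernatant goes through the gDNA eliminator column, and I will purify the flow-through without DNase.

Support for this is thin, so I will compare split pellets with and without beads by universal bacterial PCR, omitting reverse transcription and including a polymerase blank. Then I can rank the candidates. Since bacterial RNA still contributes to the mass, I will also examine the stability of ratios between genes.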